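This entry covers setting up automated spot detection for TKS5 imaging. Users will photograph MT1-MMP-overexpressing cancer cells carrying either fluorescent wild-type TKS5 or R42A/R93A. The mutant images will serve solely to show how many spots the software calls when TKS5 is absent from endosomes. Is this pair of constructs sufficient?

Most users would simply take the double mutant as their negative reference, and here that is right.

1. Confirm the purpose. Blaming lipids for lost recruitment would require single mutants, because R42A removes lipid-strip binding while R93A removes MT1-MMP association. A software reference only has to be off endosomes, whatever the cause.
2. Image both constructs at matched expression and settings, because brightness affects detection.
3. Count the endosomal spots called in mutant cells, since these estimate background. Use this pair as planned, and label the mutant "not recruited".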